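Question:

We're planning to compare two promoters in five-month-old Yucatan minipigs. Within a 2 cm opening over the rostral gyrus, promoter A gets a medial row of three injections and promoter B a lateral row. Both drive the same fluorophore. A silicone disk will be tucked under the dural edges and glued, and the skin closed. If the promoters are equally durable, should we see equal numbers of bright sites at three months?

Best answer:

Most people would worry about healing dura sticking to the cortex and tearing it, but your glued disk provides for that.

I'd look at how your groups are tied to positions, in a view that has months to change. Whenever two groups are sampled differently, the sampling can masquerade as a group effect. Fly geneticists meet this in mosaic wing tissue, where slow-growing cells cover more area in females, for reasons unknown. A treatment group that happens to be rich in females looks rescued.

Your rows may likewise differ in their chance of being seen, and here we know which way. In young Yucatans the skull remodels over the lateral cortex within 1–3.5 months, whereas the medial side remains open to view. Expect A to win even if B is expressing perfectly well.

Move both promoters into the medial half and alternate them from front to back, avoiding the sagittal sinus and its veins. Photograph each site with its surrounding vessels. At reopening, match the photographs and image the medial cortex first. For any site that you can't find, follow its vessels to the edge, remove bone laterally, resecure the disk and look again before counting it against its promoter.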